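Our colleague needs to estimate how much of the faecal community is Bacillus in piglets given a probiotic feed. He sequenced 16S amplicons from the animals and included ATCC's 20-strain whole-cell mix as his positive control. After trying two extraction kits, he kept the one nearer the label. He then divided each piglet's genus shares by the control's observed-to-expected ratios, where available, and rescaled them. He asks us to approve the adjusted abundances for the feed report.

The adjusted abundances should not go into the report. Both the kit choice and the correction assume that errors in this mock carry over to faeces. Yet this particular product can overstate Bacillus around fivefold with kits that otherwise work well. Dividing by such a ratio could remove most of a real probiotic signal.

He should return to the unadjusted counts and extract this mock and another supplier's Bacillus-containing cell mock with both kits, in duplicate. Blanks, a matching DNA standard and split faeces from three piglets belong on the same run. Expected shares are cell fractions multiplied by 16S copy numbers, normalised to total one.

If both kits grossly inflate Bacillus in the ATCC cells but recover the second mock within roughly threefold, he should disclose the ATCC result and use it for neither ranking nor correction. He can then choose using the second mock and the blanks, and report unadjusted read shares, noting that both kits could share a bias.

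The excess is not well characterised across lots, so Bacillus qPCR on the control and piglet extracts would be a useful check.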